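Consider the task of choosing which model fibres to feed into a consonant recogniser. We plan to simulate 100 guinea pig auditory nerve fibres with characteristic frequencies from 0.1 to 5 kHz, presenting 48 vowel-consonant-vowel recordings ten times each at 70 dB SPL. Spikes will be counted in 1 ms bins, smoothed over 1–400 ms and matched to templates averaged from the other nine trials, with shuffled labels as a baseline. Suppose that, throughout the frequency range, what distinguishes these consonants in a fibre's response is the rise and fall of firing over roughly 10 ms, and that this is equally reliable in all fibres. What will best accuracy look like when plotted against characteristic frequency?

The shape of the curve depends on whether your analysis preserves the useful information equally well in every fibre. One concern is that 1 ms bins discard fine timing, which might seem to penalise fibres tuned above 1 kHz. Guinea pig fibres do phase-lock above that frequency, and binning will lose that detail. However, characteristic frequency describes which sounds drive a fibre, and does not set how quickly its informative changes in firing occur. A rise and fall over 10 ms spans about ten bins, whether the fibre is tuned to 200 Hz or 5 kHz. Binning would only produce a drop if consonant identity depended on timing of about a millisecond or less, which your supposition excludes.

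In real fibres, weaker speech energy at high frequencies or rate saturation at 70 dB SPL could also make some responses less informative. You have stipulated equally reliable cues, though, so neither should tilt this curve.

I would expect best accuracy to be roughly flat from 0.1 to 5 kHz, with some scatter and no step at 1 kHz. It should lie above the shuffled baseline (about 2% for 48 classes), with the best smoothing windows on the order of 10 ms. Individual accuracy would therefore give you no reason to favour one frequency band.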